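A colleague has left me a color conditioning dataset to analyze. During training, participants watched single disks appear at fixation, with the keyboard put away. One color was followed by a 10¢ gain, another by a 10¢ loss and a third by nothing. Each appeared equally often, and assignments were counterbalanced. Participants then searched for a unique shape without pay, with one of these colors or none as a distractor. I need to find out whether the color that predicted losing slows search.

My first question is whether anything participants did could change what they lost. That matters when training requires finding a loss color and a miss costs more than a hit. Finding the color then saves money, and later capture might reflect relative reward. To make attention costly in such a task, I would put the loss on correct responses, score misses as zero and equate correct responses across colors.

Here, the keyboard was put away. Outcomes followed the disks whatever anyone did, so there was no larger penalty to escape, no response to withhold and no accuracy difference to unbalance training. The ordinary analysis fits the question.

First, I'll confirm from the logs that presentations and color assignments ran as planned.

Second, I'll fix my exclusion rules before looking at condition differences and apply them uniformly. For each person, I'll calculate mean correct response time and error rate in the four distractor conditions.

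Third, I'll subtract neutral response time from loss response time. The neutral color was seen equally often, so it controls for familiarity. I'll run a paired test and report the difference with its confidence interval.

Fourth, I'll do the same for gain against neutral, which helps show whether this training influenced attention at all. I'll also compare gain and loss directly, since one significant effect and one nonsignificant effect would not establish a difference.

Fifth, I'll inspect errors to make sure slower responses were not simply more careful ones. If the loss effect is close to zero, a Bayes factor will help distinguish evidence of absence from an inconclusive result.

I'll describe the outcome as the effect of a color that signals a small, unavoidable loss, which is what my colleague wanted to know. The training needs no redesign.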